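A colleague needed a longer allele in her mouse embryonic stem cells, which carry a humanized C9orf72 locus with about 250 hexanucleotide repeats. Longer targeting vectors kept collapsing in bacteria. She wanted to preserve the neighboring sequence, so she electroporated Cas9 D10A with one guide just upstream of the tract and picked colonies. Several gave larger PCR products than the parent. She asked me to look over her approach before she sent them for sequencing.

Her choice of enzyme is sound, and she should carry on. Reaching for a nickase because it spares the flanks can waste a screen at the FXN and TCF4 triplet repeats, where nicks may give no detectable expansions. For an FXN tract, I would have recommended one adjacent double-strand break with wild-type Cas9 ribonucleoprotein, which lengthens a few percent of clones and leaves most others at their original length.

Her tract, however, is the C9orf72 hexanucleotide repeat. Nicking does expand this motif, and gains outnumber contractions severalfold. Switching to wild-type Cas9 would bring frequent contractions, deletions and cut-site indels, which would work against her wish to preserve the neighboring sequence.

She can therefore finish in the usual way. She should confirm the length, purity and mosaicism of each candidate by long-read sequencing, and then sequence both flanks. Any clone without a PCR product may have lost a primer site and should not count as expanded. Results are mixed between laboratories, so she should also check that untreated subclones lack similar gains.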